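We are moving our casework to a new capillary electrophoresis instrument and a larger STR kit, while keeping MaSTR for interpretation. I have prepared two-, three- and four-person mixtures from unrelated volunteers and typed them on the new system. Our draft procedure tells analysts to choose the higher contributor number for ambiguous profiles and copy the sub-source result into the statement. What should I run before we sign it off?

Change the procedure so that analysts report the "Overall LR" by name. It has carried the label "sub-sub-source", so confirm that your release defines it as (1/N) × Σᵢ Πₗ LR(i,l), for N unrelated unknowns, positions i and loci l. Averaging complete-profile products is what addresses whether a person is any one of the donors.

Your draft selects the Simple LR, which combines loci with no record of position. Whenever rounding up adds a contributor who isn't there, expect that figure to support including non-donors, while their Overall LRs mostly sit below 1 or close to it. The difference lies in the calculation, so new hardware and cleaner peaks will not remove it.

Its size on your system is unknown, and experience elsewhere is slight. Run each prepared mixture at its real count and at one above and below, saving both LRs for donors and many simulated non-donors. Roughly one non-donor in a thousand, at most, should reach 1,000. Repeat runs should fall within about one order of magnitude.

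Finally, replace the rounding-up rule. Have analysts run all plausible counts and state when the conclusion differs, since going too low can exclude a true minor donor.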